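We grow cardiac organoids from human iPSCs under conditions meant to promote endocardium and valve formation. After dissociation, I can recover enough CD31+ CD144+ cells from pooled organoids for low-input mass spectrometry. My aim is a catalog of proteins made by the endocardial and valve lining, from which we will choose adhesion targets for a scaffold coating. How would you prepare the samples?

A catalog made straight from those cells could list vascular proteins as valve proteins and send you after the wrong coating. Both endothelial types carry CD31 and CD144, and lysis erases any record of which supplied a protein.

Separate them while they are alive. Add a viability dye and antibodies to the extracellular parts of LEPR and CLDN5. From viable CD144+ singlets, send LEPR+ CLDN5− events to the endocardial tube and CLDN5+ events to the vascular tube, with cutoffs from fluorescence-minus-one controls. Do not swap LEPR for NPR3, or you will throw away the valve lining.

Put known vascular cells through the same digestion and stain them unfixed. If they appear CLDN5-negative, your antibody may bind the cytoplasmic tail, or the enzyme may have damaged its epitope.

The evidence for this sort is narrow, so test it on your organoids first. Use qPCR to confirm shared CDH5, endocardial enrichment of LEPR and ART4, and vascular enrichment of CLDN5 and PREX2. Then compare both proteomes. Verify candidates on primary valve cells, because your fraction is fetal-like and can include chamber endocardium.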